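Plant roots can stay protected by a soil bacterium that has lost the first gene for an antibiotic and makes none in culture. The antibiotic looks irrelevant, but the remaining enzymes can finish it from an intermediate, which the surroundings probably supply.

A mouse with poor coordination can likewise cross a narrow beam about as fast as a healthy one, by crawling where the other walks. A stopwatch misses the impairment. Both tests record only an end result, which can survive the loss of its usual means.

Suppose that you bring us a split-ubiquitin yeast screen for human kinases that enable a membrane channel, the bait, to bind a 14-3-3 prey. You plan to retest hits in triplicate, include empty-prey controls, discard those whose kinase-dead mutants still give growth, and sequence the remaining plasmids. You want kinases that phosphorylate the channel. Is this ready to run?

We would change the discard rule. Colony growth, like a healthy root or a completed crossing, doesn't reveal how it came about. Phosphorylation is the route you disable, and the counterpart of crawling is bridging: 14-3-3 proteins bind many kinases, and one that also holds the bait could join the partners without catalysis. This probably hides real candidates in conventional two-hybrid screens, so we suspect that you could lose some in this format too.

You have no obvious second gene to delete, so examine the mechanism itself, as you would watch the mouse's gait. Drop irreproducible and prey-independent hits, but record dead-mutant growth as "phosphorylation undetermined". For every remaining hit, express the channel in mammalian cells with active kinase, dead kinase or empty vector, checking for comparable expression. Immunoprecipitate it and divide its phosphoprotein stain signal by total protein. Also measure its capture by immobilized 14-3-3, relative to input. Advance kinases whose active form raises both measures above both controls, whatever the dead mutant did in yeast.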